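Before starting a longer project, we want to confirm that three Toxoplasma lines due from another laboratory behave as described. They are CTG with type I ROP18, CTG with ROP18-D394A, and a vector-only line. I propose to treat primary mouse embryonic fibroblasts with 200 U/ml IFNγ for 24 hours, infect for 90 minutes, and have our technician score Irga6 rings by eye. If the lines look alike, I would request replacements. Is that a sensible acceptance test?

A ring score is the product of two things: how much Irga6 the induced cell deposits on a vacuole, and whether the observer considers that enough to call a ring. Active ROP18 in CTG lowers the deposit, but in embryonic fibroblasts this is measurable only when IFNγ is below roughly 3 U/ml. At 200 U/ml, perfectly good lines will look alike, and you would send them back. The observer then loses further information, since faint and brilliant rings get the same mark.

I would run the acceptance test as follows.

First, and above all, move the deciding comparison to 0.3 U/ml, where the lines separate best. Prepare it by serial dilution. For example, medium at 30 U/ml diluted tenfold gives 3 U/ml, and another tenfold step gives 0.3. Use both of those lower doses and your usual 200 U/ml.

Second, infect with all three lines at every dose on the same day. The reduction depends on a working kinase, so D394A should resemble the vector-only line.

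Third, inspect those two controls at 0.3 U/ml. Dimmer rings than you are used to are fine. Increase the dose only if they are too weak to quantify, and then by as little as possible, staying under 3 U/ml.

Fourth, ask your technician to photograph about 40 vacuoles for each line and dose, holding exposure constant between lines. Record each vacuole's Irga6 intensity minus local background, and list the proportion with rings beside it.

Fifth, for independent evidence that the kinase is active, use a phosphospecific antibody to Irga6 pT102 or pT108, after confirming its specificity in cells lacking Irga6. ROP18-dependent phosphorylation remains visible at 200 U/ml. Faint pT108 staining on the control lines is normal.

Accept the lines if active ROP18 gives lower Irga6 intensity than both controls at the low dose, even if all three are indistinguishable at 200 U/ml.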